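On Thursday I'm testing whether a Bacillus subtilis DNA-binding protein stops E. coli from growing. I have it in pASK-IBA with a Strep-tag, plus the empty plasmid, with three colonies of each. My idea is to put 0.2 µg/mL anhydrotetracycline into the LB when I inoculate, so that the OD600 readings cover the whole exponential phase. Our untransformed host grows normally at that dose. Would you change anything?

Yes, hold the anhydrotetracycline back until OD600 reaches 0.5. Given at inoculation, it can slow cells containing pASK-IBA alone, which your untransformed host cannot show you. Both strains might then grow poorly, and your protein's effect could disappear in the comparison.

At 0.5, halve every culture and add inducer to one portion and solvent to the other. The timing isn't proven for every host, so make sure the two empty-plasmid portions track each other. If they do, and only the induced construct stalls, you have evidence that your protein arrests growth.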